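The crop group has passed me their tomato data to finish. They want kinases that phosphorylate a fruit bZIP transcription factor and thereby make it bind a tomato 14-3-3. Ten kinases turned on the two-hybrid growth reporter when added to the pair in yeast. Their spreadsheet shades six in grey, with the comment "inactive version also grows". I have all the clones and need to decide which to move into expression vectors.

What does a grey row actually tell me? It says that yeast can grow without that kinase's activity. Plant 14-3-3s bind kinases too, so the enzyme might span bait and prey, satisfying the reporter while its phosphorylation of the bait goes unnoticed. I'll relabel those rows "phosphorylation undetermined" and subclone both versions of everything that repeats and needs the prey.

Co-immunoprecipitation with the 14-3-3 will tell me whether spanning is plausible, although it can't eliminate anyone.

The sorting has to come from expressing the bZIP in mammalian cells with working kinase, inactive kinase or vector alone, after checking that protein levels match. I'll immunoprecipitate it and normalize its phosphoprotein stain to its total protein. From parallel lysates, I'll measure how much of the input sticks to immobilized recombinant 14-3-3. Grey or not, a kinase stays if its working form outdoes both controls in both assays beyond replicate spread.

A negative only means "not detected", since the stain could miss one site. Any claim about fruit will require perturbing the tomato's own kinase.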